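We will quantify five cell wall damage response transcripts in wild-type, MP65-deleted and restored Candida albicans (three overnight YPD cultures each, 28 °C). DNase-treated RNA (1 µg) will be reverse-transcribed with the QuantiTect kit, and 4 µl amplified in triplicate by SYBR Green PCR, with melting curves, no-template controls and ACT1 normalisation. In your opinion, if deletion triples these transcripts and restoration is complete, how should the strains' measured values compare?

Let's start with what SYBR Green sees, which is any double-stranded DNA. Melting curves and no-template controls help us recognize primer dimers and reagent contamination, but genomic DNA can give exactly the same product as cDNA, especially as most Candida genes lack introns. Those controls would miss it.

How much would we need? If genomic DNA contributed as much target signal as the wild-type cDNA in every sample, a true threefold rise would become four over two, or twofold. At 5% of that signal, we would get 3.05 over 1.05, or about 2.9. Here the RNA is DNase-treated, and the QuantiTect procedure includes its own genomic DNA removal step. We also start with only two gene copies per diploid cell, so the residue should be small beside reasonably expressed transcripts. A reaction without reverse transcriptase coming up at least five cycles later would put it at about 3% or less.

Now suppose that deletion did nothing. We would expect all three strains to read near one. To mimic our result, contamination would have to be heavy specifically in the three mutant preparations, or ACT1 would have to fall about threefold in that strain alone. Neither is likely in matched cultures, and with equal RNA input we would see such an ACT1 change as a shift of about 1.6 cycles in its raw values.

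Setting wild type to one, we should therefore measure about three for each transcript in the deletion strain and about one in the restored strain. With amplification efficiencies near 100%, the mutant's target-minus-ACT1 Ct difference will be about 1.6 cycles lower than in the other two strains, which should agree with each other.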